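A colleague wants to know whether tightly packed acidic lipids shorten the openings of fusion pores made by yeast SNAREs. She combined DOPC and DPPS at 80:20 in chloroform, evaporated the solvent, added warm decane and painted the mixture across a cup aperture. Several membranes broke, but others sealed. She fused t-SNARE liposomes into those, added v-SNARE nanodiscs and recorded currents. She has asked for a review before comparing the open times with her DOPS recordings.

Currents from a painted membrane reflect whichever lipids the decane carried to the hole. DPPS barely dissolves in decane, and neither chloroform premixing nor warming reliably helps, so her surviving membranes may be short of it by an unknown amount. Retreating to DOPS would abandon her question about packing.

She should repeat both conditions with lipid delivered from water:

1. Combine 5 µL of a 30 mM aqueous lipid suspension with 1 µL of t-SNARE liposomes.
2. Vacuum-dry this over the aperture for an hour, with the cup horizontal.
3. Mount it promptly, fill it with buffer and press on its top to clear the plug.
4. Fill the outer chamber and reseal with a brush carrying only decane.
5. Exchange the outer buffer, then confirm thinning by capacitance and a quiet baseline before adding nanodiscs.

Yeast SNAREs may not tolerate drying, so she should first check that DOPS membranes made this way still give pores. Because sealing does not establish DPPS content, she should also test parallel membranes with neuronal SNAREs and synaptotagmin-1. Calcium should stabilize those pores in DOPS but not DPPS.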